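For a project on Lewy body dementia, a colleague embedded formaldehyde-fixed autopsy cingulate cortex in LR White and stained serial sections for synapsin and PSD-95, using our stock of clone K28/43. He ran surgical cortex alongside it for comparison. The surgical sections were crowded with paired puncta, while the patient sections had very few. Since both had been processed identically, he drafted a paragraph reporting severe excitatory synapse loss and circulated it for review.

The conclusion is premature, because K28/43 can produce this contrast without any synapse loss. It works in surgical cortex but gives sparse, essentially nonspecific labeling in resin-embedded autopsy cortex. His surgical sections show only that the staining run worked.

He should keep his processing and test the sibling clone K28/77, plus K28/74 or K28/37, on several autopsy donors. Each needs titrating on serial 70 nm sections co-labeled with synapsin and an independent PSD-95 antibody. Once lipofuscin is excluded, credible puncta will flank synapsin, usually extend through at least two sections, and miss nuclei and inhibitory synapses. He should choose on both the density of reference-defined synapses detected and their share of the clone's total puncta.

Both groups must then be restained with that clone, and any remaining deficit reproduced with another. Unaffected autopsy donors would also make fairer controls. Knowledge of this failure is still scant and qualitative, so he cannot rescale his old counts or assume that a replacement restores surgical densities.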